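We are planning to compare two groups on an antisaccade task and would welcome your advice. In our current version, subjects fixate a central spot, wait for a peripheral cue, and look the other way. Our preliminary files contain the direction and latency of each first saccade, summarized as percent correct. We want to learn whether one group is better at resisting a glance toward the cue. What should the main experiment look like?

Let subjects start moving before the cue appears, by making fixation offset the go signal. Waiting removes the trials that best reveal capture, and percent correct confounds what remains with lapses and response speed.

For humans, flash the cue for 100 ms after an unpredictable 0–350 ms gap, with a deadline 450 ms after offset. Adjust these until processing times, meaning saccade onset minus cue onset, span 0–300 ms and densely cover 70–170 ms. Collect several thousand trials per subject and retain the guesses.

Score saccades within 45° of the goal as correct and within 45° of the cue as errors. Plot each subject's correct / (correct + errors) against processing time in sliding 30 ms bins, and fit a curve that allows a dip.

Compare groups chiefly on when the rising curve reaches 75%, with bootstrap intervals. Measure capture from the dip below chance, expected near 100 ms, and lapses only from each group's plateau.

Results differ among labs, and unhurried humans often make reflex-like errors at 160–250 ms. Verify that both curves flatten, and lengthen the deadline if they do not.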